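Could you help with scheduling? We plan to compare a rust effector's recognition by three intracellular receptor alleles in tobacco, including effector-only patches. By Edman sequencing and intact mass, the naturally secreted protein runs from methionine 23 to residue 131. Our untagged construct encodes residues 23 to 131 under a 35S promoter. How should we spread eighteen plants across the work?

Necrosis from the effector itself is the usual concern, but your effector-only patches will reveal that.

I did pause over the single shortened construct, since removing one function can take another with it. With effectors, cutting at a distant predicted signal peptide boundary can abolish recognition, possibly by removing part of the mature protein. That is why a prediction calls for testing full length alongside staggered truncations.

For that to happen, though, the construct must lack something that the natural mature protein has. Your boundaries are measured, and the first residue is already methionine, so you will encode exactly that protein.

Go ahead with the one construct. Use six plants on each of three days, with fresh cultures each time. Put all three alleles and the controls on every plant, rotate their positions, and compare scores within plants.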